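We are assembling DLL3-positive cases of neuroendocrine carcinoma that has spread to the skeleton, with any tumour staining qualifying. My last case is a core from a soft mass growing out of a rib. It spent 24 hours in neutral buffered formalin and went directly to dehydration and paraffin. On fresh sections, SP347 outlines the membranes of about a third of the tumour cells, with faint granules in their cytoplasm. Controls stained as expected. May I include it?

Yes, include it as positive. Membranous SP347 staining becomes suspect when it appears alone after a day or two in strong acid decalcifier, which can make negative cells stain. Your core went straight from formalin to routine processing, so it had no acid exposure, despite coming from a rib lesion. Granular cytoplasmic staining with accompanying membrane staining is a recognised genuine pattern, and faintness does not disqualify it under your rule. Record the two compartments, score the percentage and intensity as usual, and add the case without seeking another specimen.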